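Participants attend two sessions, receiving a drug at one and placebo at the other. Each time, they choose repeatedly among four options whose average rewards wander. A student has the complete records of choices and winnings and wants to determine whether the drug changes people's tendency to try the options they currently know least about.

**1. Why is controlling for the previous choice insufficient?**

Older choices get repeated too, which resembles avoiding uncertainty. A drug that weakens this repetition can conceal reduced exploration.

**2. What should replace that control?**

Use a trace for every option, initially zero and updated after each trial: H ← H + α(chosen − H), where chosen is 1 or 0.

**3. How is the effect estimated?**

Fit P ∝ exp[β(μ + φU + ρH)], with μ the Kalman-estimated reward and U, provisionally, the number of distinct alternatives tried since that option. Estimate hierarchical drug shifts on β, φ, ρ and logit α. The φ shift measures changed exploration.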